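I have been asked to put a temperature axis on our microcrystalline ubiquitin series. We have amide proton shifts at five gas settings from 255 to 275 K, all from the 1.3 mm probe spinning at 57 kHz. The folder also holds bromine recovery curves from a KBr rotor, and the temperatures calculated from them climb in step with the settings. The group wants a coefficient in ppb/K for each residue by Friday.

Every coefficient gets divided by the temperature span, so that is what I must secure. Tracking the settings proves nothing, because the sample's offset from the gas can vary. Near room temperature, ⁷⁹Br T1 moves only about 0.5% per kelvin. It can sit some 10 K from the KBr shift reading and overstate the span by half, which would shrink my coefficients by a third.

I need three readings per setting, at our spinning rate and gas flows, all in kelvin:

1. I will keep the T1 temperatures.
2. I will convert drift-corrected bromine shifts in ppm with T = T_ref − (δ − δ_ref)/0.025, anchored at a known temperature under slow spinning.
3. I will run sealed neat methanol and use T = 409.0 − 36.54Δ − 21.85Δ², where Δ is its peak separation in ppm (valid for 180–330 K).

Then I will compare offsets and spans separately. If either KBr span is within 1–2 K of methanol's, I will adopt methanol without averaging in the outlier. If nothing agrees, I will report coefficients on every scale. Other labs have mixed results, so only this check will tell me whether our T1 is off.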